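When does a neuronal stain stop measuring neurons? People estimate axon regrowth from cultured retina by the area stained for βIII-tubulin. After a loss of blood supply, however, more glial support cells crawl out, and some make that protein too, exaggerating regeneration. A marker's reputation covers only the circumstances in which somebody examined it. That brings me to your letter.

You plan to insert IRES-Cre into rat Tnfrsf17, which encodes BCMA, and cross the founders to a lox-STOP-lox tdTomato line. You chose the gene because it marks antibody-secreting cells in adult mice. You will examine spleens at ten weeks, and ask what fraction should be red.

You too are trusting a marker beyond the conditions surveyed, where unexamined cells may share it and swell the count. Your unexamined cells are embryonic. Worse, Cre's mark is inherited, so even fleeting expression colours every descendant.

In mice, a direct BCMA reporter typically labels under 1% of spleen, yet constitutive BCMA-Cre labels the whole animal, probably because the gene is briefly transcribed at the 4- to 8-cell stages. I suspect your spleens will be broadly red, although rats may differ.

Before building anything, inspect whatever rat transcriptomes exist, stage by stage, from oocyte to early post-implantation embryo. A clean direct reporter in adults cannot substitute for this. If early transcripts appear, label with a direct reporter instead of Cre. Otherwise, compare blood and non-lymphoid tissue from your first litter with Cre-negative reporter littermates before expanding the colony.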